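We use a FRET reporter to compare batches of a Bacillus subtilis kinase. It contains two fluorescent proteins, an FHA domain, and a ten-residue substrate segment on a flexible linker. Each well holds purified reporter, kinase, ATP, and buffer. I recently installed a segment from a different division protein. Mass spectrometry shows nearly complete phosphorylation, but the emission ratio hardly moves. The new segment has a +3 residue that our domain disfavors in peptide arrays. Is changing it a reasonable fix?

It is, and I would try it first. Editing a motif can disappoint when an FHA domain chooses among intact proteins in a cell, where contacts elsewhere on a target or an abundant competing phosphosite may govern recruitment. Your domain reads a ten-residue segment tethered to it in a purified reaction. The rest of the division protein is absent, as are the cell's other substrates, so the array preferences should be a useful guide.

1. Replace the +3 residue with the one the arrays favor, leaving the linkers alone.

2. Make a threonine-to-alanine version of the edited reporter as a negative control.

3. Run both alongside your earlier working reporter at equal concentrations, with and without ATP.

4. Repeat the mass spectrometry, because the edit could alter recognition by the kinase.

5. Calculate the response as (R − R0)/R0, where R is acceptor emission divided by donor emission and R0 is its starting value.

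If the response returns and requires both ATP and the threonine, go ahead and compare your kinase batches by initial rate.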